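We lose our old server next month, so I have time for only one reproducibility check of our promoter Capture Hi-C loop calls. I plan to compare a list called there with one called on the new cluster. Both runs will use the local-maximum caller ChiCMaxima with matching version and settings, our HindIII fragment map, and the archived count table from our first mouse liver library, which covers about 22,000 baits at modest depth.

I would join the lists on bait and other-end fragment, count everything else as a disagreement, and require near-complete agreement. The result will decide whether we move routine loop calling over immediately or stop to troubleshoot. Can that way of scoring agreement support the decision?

The main concern with an exact join is that a local maximum can move to a neighbouring HindIII fragment while still representing the same loop. At modest depth, sampling noise makes that easy, so exact matching between independent libraries can badly understate agreement, though not all labs find this effect. Your two runs, however, read the same archived count table. Its noise is identical on both sides, and smoothing counts and picking maxima are deterministic operations. With the version and settings matched, even a weak peak should land on the same fragment.

What does differ is the computing environment, potentially including R, its packages and the numerical libraries. Rounding could tip a near tie between adjacent fragments or move a borderline call across a threshold. That requires values equal to many decimal places, and your near-complete criterion leaves room for occasional cases. If low counts produced enough ties to shift many calls, or a dependency changed the smoothing, your results would depend on the machine. You would want to know that before migrating, and allowing nearby fragments to match could hide it.

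The join could also mislead if the same fragment had different identities in the two lists, but your shared table and fragment map give both runs the same identifiers and coordinates. Because you count everything unmatched as a disagreement, both lost and extra calls will register. Using only one library is reasonable too, since about 22,000 baits put the same calculation through thousands of different count profiles. Agreement will not establish that the loops are biologically reproducible, but your decision only requires that the cluster reproduce the server's calls.

So yes, your scoring supports the decision. Run the comparison as planned, move routine calling over if agreement is near complete, and stop to troubleshoot if it is not.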